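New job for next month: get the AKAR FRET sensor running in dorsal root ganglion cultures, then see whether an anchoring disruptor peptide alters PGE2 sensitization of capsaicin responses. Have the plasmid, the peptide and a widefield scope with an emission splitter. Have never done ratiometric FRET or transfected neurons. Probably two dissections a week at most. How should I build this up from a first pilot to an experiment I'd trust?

Get the imaging and biology working separately, then combine them.

- In week one, practice on AKAR-transfected HEK293 cells. Align channels, subtract background and record YFP/CFP every 5 to 10 seconds. Forskolin (10 µM) plus IBMX (100 µM) should move the channels oppositely.
- Meanwhile, establish sensitization by calcium imaging in untransfected neurons, using brief 100 nM capsaicin pulses with 1 µM PGE2 or vehicle between them.
- In week two, electroporate freshly dissociated neurons and image at 48 hours. Fall back on virus if expression is poor.
- Then compare disruptor and inactive control peptide, with and without PGE2, in both assays. Check that yours is cell-permeant, and preincubate for about 30 minutes. Include a submaximal PGE2 dose, since saturation can hide inhibition. The whole-cell AKAR response may fall while sensitization survives, if sensitization needs only a small pool of PKA.

Run every condition in each dissection, blinded, and count dissections as replicates. Budget five or six, probably extending into month two.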